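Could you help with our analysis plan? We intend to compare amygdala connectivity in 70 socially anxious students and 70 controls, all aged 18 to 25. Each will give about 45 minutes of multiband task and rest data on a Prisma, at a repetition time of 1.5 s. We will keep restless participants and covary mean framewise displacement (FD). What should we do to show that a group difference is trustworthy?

Plan to look beyond mean FD. In data like yours, the amount of movement explains only about half the variance across FD features. Spikiness, frequency content and autocorrelation vary too, so groups with similar means could still move differently.

1. For every run, calculate FD's mean, median, standard deviation, skewness, log maximum, and gamma-fit shape and log scale.
2. From a maximal overlap wavelet transform, take the fraction of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz.
3. Add the three Hurst estimates from MATLAB's wfbmesti.
4. Average the twelve features across runs, standardize them, and keep about five principal components.
5. Test whether features and components differ by group, and whether they predict connectivity beyond mean FD.
6. Fit the amygdala contrast with mean FD alone, then with the components added.

The larger model isn't proven to remove more bias, and it could absorb real anxiety-related variance. Report both fits, and rely on mean FD if no extra association appears and the contrast holds steady.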